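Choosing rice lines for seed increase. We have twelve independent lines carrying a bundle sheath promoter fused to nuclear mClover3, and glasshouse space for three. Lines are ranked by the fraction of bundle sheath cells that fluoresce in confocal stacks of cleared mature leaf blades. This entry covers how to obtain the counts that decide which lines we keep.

Brief fixation followed by ClearSee is usual, but it can erase mClover3 signal and get good lines discarded.

1. Confirm the protein, because survival differs. Fixing for 1.5 hours suits mTurquoise2, mKOκ and tdTomato, whereas mNeonGreen fades despite scraping or overnight fixation.
2. For mClover3, razor-scrape the adaxial surface, which probably helps fixative enter.
3. Fix for three hours in fresh 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times initially and then every 15 minutes. Scraping alone is insufficient.
4. Compare live and cleared pieces before ranking, because these conditions rest on limited evidence.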